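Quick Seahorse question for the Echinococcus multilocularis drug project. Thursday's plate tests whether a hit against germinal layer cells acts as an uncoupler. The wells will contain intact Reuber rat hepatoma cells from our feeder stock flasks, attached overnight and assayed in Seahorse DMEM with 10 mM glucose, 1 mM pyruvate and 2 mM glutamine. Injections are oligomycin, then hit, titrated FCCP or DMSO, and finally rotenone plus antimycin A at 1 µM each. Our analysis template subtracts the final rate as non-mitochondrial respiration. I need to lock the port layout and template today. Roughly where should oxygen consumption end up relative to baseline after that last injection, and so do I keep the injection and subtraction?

I need to know whether anything other than non-mitochondrial oxygen use could remain after that last injection. The parasite makes me pause, because Echinococcus can run rhodoquinone-dependent fumarate respiration. But that pathway doesn't consume oxygen, and the cells in these wells are rat hepatoma cells. They come from feeder stock flasks, so I have no reason to suspect parasite carryover. Their respiratory chain is the ordinary mammalian one, with no alternative oxidase to bypass complex III.

Could incomplete inhibition leave a falsely high floor? Rotenone and antimycin A at 1 µM each in the well are ample for intact mammalian cells. Glucose, pyruvate and glutamine offer no way around them, since electrons entering through complex II or other ubiquinone-linked enzymes still meet the antimycin block. Uncoupling doesn't rescue flow through a blocked chain either, so FCCP wells and DMSO wells should converge.

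Liver-derived cells can have appreciable oxidase activity outside mitochondria, but that is exactly what the subtraction is meant to remove. The more interesting rival is a hit that redox cycles and so raises oxygen consumption after oligomycin without carrying protons. Nothing stated suggests that, and the final injection already helps to distinguish it, because such consumption would generally persist while uncoupled respiration would collapse. Glycolysis should sustain the cells through the short run, and the FCCP titration covers the possibility of overshooting the reference dose. I can't find anything that makes this layout unsuitable.

I expect oxygen consumption to fall to roughly 10–25% of baseline, and I am confident of the collapse, though less so of the exact percentage. Keep oligomycin in port A, hit, FCCP or DMSO in B, and rotenone plus antimycin A in C, and lock the template with the subtraction as planned.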